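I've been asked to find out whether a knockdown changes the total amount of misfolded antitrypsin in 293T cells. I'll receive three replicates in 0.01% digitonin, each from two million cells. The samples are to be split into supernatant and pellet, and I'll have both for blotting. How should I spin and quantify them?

Splitting a sample makes me wary, since a weak separation lets bystanders be counted as members of the wrong pool. Gentle flow does this in biofilm chambers, leaving settled bacteria to be scored as attached. Here a 16,000×g spin would leave transport vesicles with the cytosol, even if PDI and BiP pelleted completely. That supernatant could give me only an upper bound on the free antitrypsin extracted.

But the error just moves signal between two tubes, and my question is about their sum. Vesicle cargo gets counted once wherever it lands.

So I'll use the ordinary 16,000×g spin for 10 minutes at 4°C. I'll dissolve the whole pellet in SDS buffer, blot equal cell equivalents within the linear range, add the two signals and compare totals between knockdown and control.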